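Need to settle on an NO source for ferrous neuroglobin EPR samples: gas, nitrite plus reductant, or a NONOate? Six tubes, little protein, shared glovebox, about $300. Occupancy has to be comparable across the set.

I'd use DEA NONOate. A small vial should fit your budget, one stock doses all six tubes equally, and little NO escapes into the shared box.

Dissolve it fresh in cold, degassed 10 mM NaOH and check the concentration at 250 nm (extinction coefficient about 6,500 per molar per centimeter). It releases up to 1.5 NO per molecule, with a half-life of about 16 minutes at room temperature and pH 7.4.

Allow roughly 200 µL of 100 µM heme per tube in 100 mM HEPES, pH 7.4, with 20% glycerol. Reduce with minimal dithionite, since excess consumes NO, then add two to three equivalents of donor. Cap with little headspace, wait about an hour, and confirm that the visible spectrum has stopped changing and that extra donor adds nothing. If the samples are the same protein, nitrosylate one batch and split it into matched tubes. Otherwise check each, especially if pH varies, because it changes the release rate.

PROLI NONOate is better if you need release within seconds. Nitrite plus dithionite is the cheap fallback and an easy route to nitrogen-15 labeling, though it leaves more byproducts. Gas is only worthwhile if a scrubbed NO line is already running.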